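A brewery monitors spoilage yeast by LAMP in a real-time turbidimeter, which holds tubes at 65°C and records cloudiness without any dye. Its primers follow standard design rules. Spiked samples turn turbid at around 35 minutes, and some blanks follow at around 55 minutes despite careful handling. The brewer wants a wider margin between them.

Question 1. What should be redesigned?

Answer. Trim both F1c and B1c from their 5′ ends to about 12-17 nt. This often speeds amplification or quiets blanks, whichever detector is used.

Question 2. Why not keep their Tm near 65°C?

Answer. These segments fold back intramolecularly, so ordinary calculations probably understate their stability. Roughly 45-58°C, and sometimes 40°C, can work better.

Question 3. How is the length chosen?

Answer. Each primer set differs, so compare paired stems of 17, 15-16, 14 and 12 nt in replicate. Among pairs with the clearest blanks after 90 minutes, select the quickest.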